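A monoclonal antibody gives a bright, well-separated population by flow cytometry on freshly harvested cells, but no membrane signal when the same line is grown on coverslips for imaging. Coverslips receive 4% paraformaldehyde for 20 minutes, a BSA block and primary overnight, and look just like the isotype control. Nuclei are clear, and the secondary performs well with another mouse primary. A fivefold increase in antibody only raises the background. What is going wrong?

Most likely, paraformaldehyde is masking the epitope. Many flow clones are selected on live cells and recognise a native conformation that crosslinking disrupts, so extra antibody won't help.

Stain live coverslips with the primary at the flow concentration, or about 5 to 10 µg/ml, in cold medium with 1% BSA for 30 to 45 minutes on ice to limit internalisation. Wash three times in cold PBS containing calcium and magnesium, fix in 4% PFA for 10 minutes, then add the secondary without detergent.

To confirm the cause, split a fresh harvest, fix half as you do the coverslips, then stain both for flow. Loss of signal after fixation settles it. If the fixed cells stay bright, consider these possibilities:

- The antigen may be hidden beneath the cells or below tight junctions. Try subconfluent cultures, or permeabilise with 0.1% saponin, and take a z-stack.
- The signal may be too weak for imaging, since flow sums fluorescence over the whole cell. Use a bright far-red secondary and a high-NA objective, or tyramide amplification.

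If you must fix first, try 1 to 2% PFA for 5 to 10 minutes or methanol at −20 °C for 5 minutes. Failing that, switch to a clone validated for imaging fixed cells.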